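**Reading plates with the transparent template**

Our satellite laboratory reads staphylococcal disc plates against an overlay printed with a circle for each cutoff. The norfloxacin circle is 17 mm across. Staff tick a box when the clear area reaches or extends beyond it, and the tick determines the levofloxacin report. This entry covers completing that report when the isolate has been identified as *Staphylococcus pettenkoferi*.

1. Measure the zone with callipers, because a tick hides how far it falls below this species' typical 36 mm.
2. Withhold levofloxacin for passing zones under approximately 30 mm. Resistant isolates can give 22–25 mm and easily clear the circle.
3. Refer those isolates for a levofloxacin minimum inhibitory concentration and report from that, since the zone alone cannot settle the category.
4. Log diameters alongside referral results, including some large zones for comparison. The 30 mm threshold is provisional and needs checking locally.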